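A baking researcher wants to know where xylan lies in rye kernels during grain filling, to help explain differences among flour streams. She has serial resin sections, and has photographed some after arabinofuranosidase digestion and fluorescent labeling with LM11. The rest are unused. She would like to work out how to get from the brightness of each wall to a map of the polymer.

Fluorescence arises where antibody reaches xylan, so roughly, signal ∝ xylan × accessible fraction. Darkness means either factor is small. Arabinofuranosidase removes arabinose but leaves acetyl groups, probably explaining why oat subaleurone walls stay dark until given alkali. It follows that accessibility must be raised before inferring absence.

Swell spare sections in 2 M urea for 30 minutes, wash, and pilot room-temperature NaOH from 0.1 M for 30–60 minutes. Rinse to neutrality and label. Map using the mildest nondamaging treatment where signal plateaus. Evidence is qualitative and from oat, so compare adjacent enzyme-treated rye sections.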